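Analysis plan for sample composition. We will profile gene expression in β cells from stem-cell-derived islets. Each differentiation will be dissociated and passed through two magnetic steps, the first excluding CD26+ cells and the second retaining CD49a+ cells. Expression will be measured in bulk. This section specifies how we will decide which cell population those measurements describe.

Before extraction, we will stain pre-sort and post-sort aliquots for insulin, somatostatin and nuclei, including no-primary controls, and count somatostatin-only cells among several hundred nuclei. Carryover of δ cells, at roughly one-sixth of the fraction, is established for one human embryonic line and protocol, but inconsistent results across laboratories require our own measurement. Insulin with glucagon or SLC18A1 would leave these cells unidentified and their transcripts misattributed. Fractions containing enough δ cells to affect expression estimates will be reported as β-enriched, with the δ percentage stated.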